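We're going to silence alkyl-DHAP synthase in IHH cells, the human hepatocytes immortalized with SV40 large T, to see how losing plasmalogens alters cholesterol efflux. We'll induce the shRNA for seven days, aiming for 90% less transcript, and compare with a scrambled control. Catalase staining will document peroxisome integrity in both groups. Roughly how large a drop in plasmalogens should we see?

That depends on how much work the enzyme is doing beforehand, which neither a transcript level nor a general organelle stain tells you. A protein can be made yet never reach the place where it acts. Removing it then achieves little, however efficient the removal.

Your synthase reaches peroxisomes through targeting signal 2 (PTS2), and IHH has no detectable PEX7, the receptor for that signal. Plasmalogens and phytanic acid α-oxidation are already markedly reduced, even though β-oxidation and catalase import, which uses PTS1, appear normal. I'd expect low levels in both groups and little absolute drop. Unchanged efflux might then persuade you that plasmalogens are irrelevant, when you had compared two deficient cultures.

This is known from only one stock, so check yours by adding a thiolase stain and blotting the synthase. Diffuse thiolase and an uncleaved precursor would indicate the same fault. Adding PEX7 restores import, but you would have to demonstrate lipid recovery before calling those cells normal.

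I would do the knockdown in control skin fibroblasts. HepG2 is fine for PTS2 import and α-oxidation, but its plasmalogens can be very low. If you need liver cells, first measure your HepG2 stock's C16:0 dimethylacetal to methyl ester ratio alongside the fibroblasts, and use it only if the levels are comparable.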